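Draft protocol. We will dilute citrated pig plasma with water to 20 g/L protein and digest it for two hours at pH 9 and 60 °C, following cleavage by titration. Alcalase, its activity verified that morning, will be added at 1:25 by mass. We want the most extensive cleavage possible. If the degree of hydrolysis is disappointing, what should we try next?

Comments. Stale enzyme is the obvious suspect, but the morning's check excludes it. More significant is that one step's whole output feeds the next. Leftovers can hinder an enzyme that performs well in clean conditions. In sequencing work, an enzyme mix that opens DNA hairpins cuts poorly in a finished joining reaction but well after purification, probably because an unidentified inhibitor is removed.

Your leftovers are the small solutes from blood collection and the blood itself, and you could mistake their effect for resistant protein. In bovine plasma they cost about a third of measured hydrolysis even at 5 g/L, so dilution alone would probably recover only part of the loss. For pig plasma this is a suspicion, which you can test:

1. Reserve some plasma, and dialyse the rest cold against distilled water, using a 14 kDa cutoff.
2. Change the water until it remains near 1 µS/cm.
3. Remeasure protein and recalculate enzyme doses.
4. Digest both preparations at 5 and 20 g/L. If small solutes are responsible, the dialysed runs should go further.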